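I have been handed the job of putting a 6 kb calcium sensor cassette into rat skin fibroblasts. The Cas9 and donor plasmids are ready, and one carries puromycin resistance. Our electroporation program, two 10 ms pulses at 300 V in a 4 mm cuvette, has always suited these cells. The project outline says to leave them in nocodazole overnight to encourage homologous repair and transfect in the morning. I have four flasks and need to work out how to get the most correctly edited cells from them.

The thing I must not carry over is the 300 V. We chose it on untreated cells, and overnight nocodazole can make fibroblasts so sensitive that their normal program kills most of them. Lost microtubules or mitotic stress might explain that, though neither is established.

Do I need the overnight step at all? It adds little knock-in, whereas drug in the cuvette may give roughly four times as much. I will try that route first.

1. I will suspend two million untreated cells in Opti-MEM with 20 µg of ethanol-washed plasmid, prepared at about 2 µg/µl.
2. I will include 7 µl of 2.5 mg/ml nocodazole in 250 µl total. That makes 70 µg/ml, intentionally 100 times the culture dose, since 40 µg/ml or less is unlikely to help. A second cuvette gets 7 µl of DMSO instead.
3. I will pulse as usual, plate without drug, and change the medium after 15–18 hours.

If we also want the arrest, it needs its own settings.

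1. I will add 0.7 µg/ml nocodazole 15 hours before harvest, timing it carefully because longer exposure costs survival.
2. Using the same cell and DNA amounts, I will compare 225, 250 and 300 V, each as two 10 ms square pulses 10 seconds apart. I expect most cells to tolerate 250 V.
3. Next day, I will divide each live count by that of an equally seeded, arrested, unpulsed sample, then keep the voltage giving the most live transfected cells.

Either way, I will score at about ten days and amplify and sequence both junctions, because surviving puromycin does not prove correct insertion.

These expectations rest on indirect scoring in one mouse reporter line, and results elsewhere are mixed. My rat cells may differ, so three flasks stay in reserve until I have seen the DMSO comparison.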